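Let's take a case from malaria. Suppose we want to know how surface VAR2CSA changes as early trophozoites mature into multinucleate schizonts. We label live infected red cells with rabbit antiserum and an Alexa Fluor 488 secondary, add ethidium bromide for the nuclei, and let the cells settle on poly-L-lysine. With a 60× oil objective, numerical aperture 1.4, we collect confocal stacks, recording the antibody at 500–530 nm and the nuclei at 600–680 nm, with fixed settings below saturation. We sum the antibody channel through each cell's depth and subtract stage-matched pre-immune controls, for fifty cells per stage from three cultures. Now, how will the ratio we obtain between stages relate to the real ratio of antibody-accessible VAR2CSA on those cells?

We need to look for something that changes the light collected per bound antibody between stages, because any constant factor cancels in the ratio.

The obvious candidate is ethidium, since a schizont has many more nuclei. But bound ethidium emits around 600 nm and contributes almost nothing at 500–530 nm. Its brightness cannot swamp a separate, unsaturated channel, and our stage-matched pre-immune cells carry the same nuclei, so we subtract any small spillover. Could it absorb the green light instead? Even with roughly 5 mM dye over 3 μm and an extinction coefficient of a few thousand per molar per centimetre, we lose only a percent or two. Quenching by energy transfer needs distances below about 10 nm, far shorter than the gap between nuclei and surface antibody.

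Next we have the cell's own pigments. As the parasite matures, haemoglobin gives way to a dense clump of haemozoin, and pre-immune subtraction does not correct for absorbed light. However, haemoglobin absorbs roughly a few percent to ten percent over these paths. Haemozoin is darker but compact, so it shades only part of the far membrane, and our wide cone of light largely passes around it. We might get a stage difference of several percent, which would matter only for a very small biological change.

Finally, an oil objective loses some signal as we focus into watery material, and schizont-infected cells are rounder. Both stages lie within a few micrometres of the coverslip, though, so the difference should be modest, and summing the whole stack accommodates the change in shape.

We should therefore expect the measured ratio to track the real ratio of antibody-accessible VAR2CSA per cell closely, to within roughly 10–20%, perhaps reading slightly low for schizonts. A twofold change would be believable, and a ratio near one would indicate little change in the accessible amount.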